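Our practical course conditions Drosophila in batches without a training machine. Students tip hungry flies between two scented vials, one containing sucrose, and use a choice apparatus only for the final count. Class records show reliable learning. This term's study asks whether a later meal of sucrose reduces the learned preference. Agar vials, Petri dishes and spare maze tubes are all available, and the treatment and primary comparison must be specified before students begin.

Treatment will be five minutes on dried sucrose in housing-type agar vials without added odor, three hours after conditioning. Switching containers to escape the training context would be misguided, because vials work even for vial-trained flies, maze tubes can miss the effect, and dishes are unvalidated. Scent is excluded because a novel odor protects memory.

At six hours, we will compare treated flies with plain-paper controls using (rewarded choices − other choices) / total, averaged over reciprocal sets. Independent confirmation is lacking, so instructors will pilot this comparison first.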